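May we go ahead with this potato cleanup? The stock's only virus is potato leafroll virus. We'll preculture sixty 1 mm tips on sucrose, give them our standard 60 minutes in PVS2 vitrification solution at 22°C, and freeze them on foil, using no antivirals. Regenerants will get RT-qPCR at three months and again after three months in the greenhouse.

People often worry about missing low virus levels in young plantlets, but your greenhouse retest covers that.

What made me pause was the use of a survival-friendly setting to eliminate something. That can fail when unwanted cells sit among those being protected, which is probably why virus S persists unless exposure is prolonged until only 3–5% of frozen tips regrow.

For that to happen, the virus must reach the cells that survive around the meristem. Leafroll virus is confined to phloem, which the meristem lacks, and ordinary freezing kills the differentiated tissue where it lives. Such viruses can be cleared without sacrificing regrowth, so run your sixty tips at 60 minutes as planned.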